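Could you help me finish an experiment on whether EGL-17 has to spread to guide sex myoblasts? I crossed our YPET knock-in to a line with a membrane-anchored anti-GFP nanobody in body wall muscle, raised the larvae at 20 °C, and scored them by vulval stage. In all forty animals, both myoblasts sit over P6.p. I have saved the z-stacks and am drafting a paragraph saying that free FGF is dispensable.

Results like yours arise when spreading is unnecessary, but also when the trap catches nothing. This nanobody can capture Wnt yet miss EGL-17::YPET, for unknown reasons. Hold the paragraph and proceed as follows.

1. Inspect your stacks for ligand on muscle near the source. Without it, normal migration tells you nothing about dispersal.
2. Make a receptor sink by inserting single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. The 5A isoform is the one EGL-17 requires.
3. Cross in your ligand and a myoblast membrane marker. Confirm by spinning disk that muscle accumulates ligand only with the sink, and look for muscle abnormalities. Capture should be independent of the tag, but verify it for YPET.
4. Rescore both myoblasts after migration. Expect roughly half to be misplaced, usually too far posteriorly.
5. Compare ligand within correctly positioned cells in stage-matched sink and control animals, using a Mann–Whitney test. This separates depletion from the effect of distance.

Some cells will arrive because a little ligand suffices. To abolish dispersal, tether endogenous EGL-17 to the membrane.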